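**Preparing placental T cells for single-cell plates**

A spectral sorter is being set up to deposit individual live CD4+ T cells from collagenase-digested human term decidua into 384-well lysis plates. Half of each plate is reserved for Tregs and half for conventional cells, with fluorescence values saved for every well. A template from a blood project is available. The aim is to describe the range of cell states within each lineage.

**Likely error:** Plates filled straight from the blood template may understate the diversity of both lineages. Saved fluorescence values cannot restore cells that never reached a well.

**Cause:** A CD127-low requirement rejects those decidual Tregs that express CD127. Narrow conventional gates also reject activated cells, including PD-1-high FOXP3-negative cells, whose expression profiles suggest that they are conventional effectors.

**Remedy:**

1. Include CD26 in the panel and display it against CD25 for live CD4+ T cells.
2. Fill Treg wells from the CD25-high CD26-low region.
3. Fill conventional wells from the CD25-low/intermediate region, leaving an unsorted strip between the gates.
4. Save CD127, PD-1 and TIGIT as index values only.
5. Retain CD25/CD127 gates for any blood plates.

**Verification:** These gates rest on limited evidence and have not performed consistently across labs. Before committing plates, surface-stain identically digested cells from several donors, then fix and stain for FOXP3 and Helios. For the old and new Treg gates, calculate the share of gated cells that are double-positive and the share of all double-positive CD4+ cells captured. Set boundaries using both.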